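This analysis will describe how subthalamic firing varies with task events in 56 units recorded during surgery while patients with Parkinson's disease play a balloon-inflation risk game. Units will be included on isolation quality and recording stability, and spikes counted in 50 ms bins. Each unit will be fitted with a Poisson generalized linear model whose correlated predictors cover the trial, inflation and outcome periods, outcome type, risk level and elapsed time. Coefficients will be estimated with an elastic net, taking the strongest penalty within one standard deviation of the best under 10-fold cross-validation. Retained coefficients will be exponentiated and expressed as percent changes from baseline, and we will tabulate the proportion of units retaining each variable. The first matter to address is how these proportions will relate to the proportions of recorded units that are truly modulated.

The penalty rule sets the direction of the bias. Choosing the strongest penalty within one standard deviation of the best deliberately favours sparse models, so weak effects are set to zero, especially in slowly firing units or short recordings.

Chance responses might seem a concern with many predictors and 56 units. To be retained, however, noise would have to survive a penalty stronger than the one that best predicts held-out data. With whole trials assigned to folds, that should happen only occasionally, and missed effects are likely to outnumber spurious ones. Correlated predictors can share or exchange credit for a real response, which blurs the attribution between related variables but does little to make an unmodulated unit appear responsive.

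We will therefore read the proportions as conservative descriptions of how many recorded units are clearly modulated, with the true proportions probably higher. A zero coefficient will mean that no effect was detected, and the percent changes, calculated as 100 × (exp(β) − 1), will be reported as estimates shrunk towards zero.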